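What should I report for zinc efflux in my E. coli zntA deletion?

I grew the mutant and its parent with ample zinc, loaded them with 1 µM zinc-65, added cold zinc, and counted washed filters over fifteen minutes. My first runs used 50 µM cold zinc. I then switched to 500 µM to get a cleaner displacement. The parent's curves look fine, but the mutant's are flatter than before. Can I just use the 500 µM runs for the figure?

Not yet. Cold zinc is also a zinc dose. If it enters faster than the mutant can export it, the surplus may inhibit the cells and dilute the tracer competing for exporters. A tenfold stronger chase can therefore lower measured efflux by a third or more.

1. Measure each strain's half-inhibitory concentration for growth (IC50) in your assay medium. Deleting exporters can lower it over a hundredfold, so the parent is no guide. Start near a tenth of the IC50, keeping a large excess over tracer. Even 50 µM may be too much.

2. Measure total cellular zinc by ICP-MS before and after each chase, because counts cannot reveal unlabeled overload. Parallel cells loaded with an enriched stable isotope give both total zinc and retained label.

3. Estimate the fraction of tracer uptake that continues as (Km + L)/(Km + L + U), where Km is the uptake constant, L is tracer and U is chase. If Km were 50 µM, your weaker chase would leave about half, so you would be measuring a net rate. Run a parallel 100 µM EDTA chase to suppress uptake without adding metal, though it may gain nothing in starved cells.

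4. Fit C(t) = C0 × exp(−kt), giving an initial rate of k × C0. Also compare k and the fraction retained, alongside an unchased control, since a fitted C0 above the measured load inflates the rate.

5. Try several doses. If label loss slows while total zinc soars, call that dose overload and report a lower one. Do not claim that total export fell, because tracer flux equals total flux times the labeled fraction of the exportable pool.

The evidence for this slowdown is narrow, and inhibition, dilution and surface binding have not been separated. Let your own dose series decide, and do not assume that the parent slows too.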